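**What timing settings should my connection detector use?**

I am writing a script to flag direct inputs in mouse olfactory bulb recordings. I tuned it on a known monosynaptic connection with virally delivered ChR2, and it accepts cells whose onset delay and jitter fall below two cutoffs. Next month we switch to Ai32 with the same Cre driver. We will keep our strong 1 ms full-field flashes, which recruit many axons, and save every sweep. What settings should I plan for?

Reset the latency cutoff for Ai32, but start with your existing jitter cutoff. Expect responses that may arrive later yet remain about as tightly timed.

The likely reason is that lower ChR2 expression takes longer to bring axons to threshold. Under bright light, that extra time can be nearly identical on every trial, and adding a constant does not change a standard deviation. Keeping the old latency limit could reject direct inputs, while loosening both limits could admit indirect ones.

To calibrate, record your known connection in Ai32 at the same light power and temperature. Measure flash onset to current onset on each sweep, then calculate a mean and standard deviation for every cell. Set the latency window from those means. Compare the standard deviations with your viral values using a Mann–Whitney test and a confidence interval for the difference.

That check matters because the evidence for similar jitter comes from one striatal pathway. If you see failures or scattered onsets, vary the light power to test for marginal stimulation, and consider polysynaptic recruitment.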